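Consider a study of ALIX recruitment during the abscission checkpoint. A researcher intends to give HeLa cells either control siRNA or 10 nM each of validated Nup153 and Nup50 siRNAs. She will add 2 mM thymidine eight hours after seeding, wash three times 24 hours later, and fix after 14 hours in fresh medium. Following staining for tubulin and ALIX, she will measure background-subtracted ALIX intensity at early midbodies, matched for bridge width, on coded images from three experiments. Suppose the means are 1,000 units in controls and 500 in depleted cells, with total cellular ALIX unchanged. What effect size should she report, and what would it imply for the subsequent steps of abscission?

She should report a 50% reduction in ALIX intensity at early midbodies, or a depleted-to-control ratio of 0.5, with a confidence interval based on the three independent experiments. This predicts slower ESCRT-III assembly and delayed abscission.

ALIX accumulates as the bridge matures, so a lower signal could arise if depleted cells left the thymidine block later and were simply younger at fixation. However, she compares early midbodies matched for bridge width, which makes a stage difference an unlikely explanation for a twofold gap. Both groups receive the same synchronisation, and the measurements are blind and background-subtracted. Unchanged total ALIX means that the difference lies in its localisation.

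ALIX helps recruit CHMP4, which forms the ESCRT-III filaments that constrict and sever the bridge with VPS4. Having half as much ALIX early on should therefore postpone these steps and leave cells connected for longer, consistent with an active abscission checkpoint. The delay need not be twofold, since ALIX may accumulate later and TSG101 provides a parallel route to ESCRT-III.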